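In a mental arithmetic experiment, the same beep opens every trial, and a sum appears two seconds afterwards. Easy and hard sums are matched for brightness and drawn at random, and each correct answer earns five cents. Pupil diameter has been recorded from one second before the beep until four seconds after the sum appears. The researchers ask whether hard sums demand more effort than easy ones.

The beep carries no information about difficulty. When a cue does reveal what is coming, last-moment preparation can differ between conditions before the sluggish pupil shows it in size, and dilation rate around target onset is the better measure. Here, preparation cannot differ systematically.

Each trace is baseline plus shared anticipation plus the response to the sum. Subtracting baseline removes the first term, and contrasting conditions cancels the second. Ordinary mean size therefore works. Average diameter from one to three seconds after the sum, subtract the 500 ms pre-beep mean, and compare hard with easy within participants.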